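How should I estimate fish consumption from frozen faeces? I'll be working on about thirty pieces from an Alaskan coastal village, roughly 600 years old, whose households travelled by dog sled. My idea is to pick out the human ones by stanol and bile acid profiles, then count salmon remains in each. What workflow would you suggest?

Counting straight from the lipid assignments risks including sled dog rations. At prehistoric British settlements, faeces with human lipids can yield abundant dog DNA. That may not hold in frozen Alaskan deposits, so test before rejecting any assignment.

Shotgun sequence each candidate's centre, the deposit beside it and a blank. Compare human and dog read counts, and inspect both for ancient damage. If damaged dog reads stand well above human reads and the controls, publish both results, describe that piece as possibly canine and estimate people's salmon consumption without it.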